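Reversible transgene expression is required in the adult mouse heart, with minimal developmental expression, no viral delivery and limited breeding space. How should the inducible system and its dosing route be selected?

Choose Tet-On, with a cardiomyocyte-specific αMHC-rtTA driver and a tight TRE responder. It stays largely off through development without treatment and reverses on withdrawal, whereas Cre is permanent. An established driver needs just one cross, and a homozygous responder stock, if healthy, saves cages.

Give doxycycline in chow, typically 625 mg/kg, expecting induction within a week and reversal over one to two weeks, depending on protein stability. Water at 1 to 2 mg/ml is easier to titrate but needs light protection, frequent changes and monitoring for dehydration.

Pilot adult inducibility and leak first, since responders can silence, and include dox-treated driver-only controls. If induction is poor, αMHC-tTA is well established, but requires dox from conception and switches on slowly after withdrawal.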